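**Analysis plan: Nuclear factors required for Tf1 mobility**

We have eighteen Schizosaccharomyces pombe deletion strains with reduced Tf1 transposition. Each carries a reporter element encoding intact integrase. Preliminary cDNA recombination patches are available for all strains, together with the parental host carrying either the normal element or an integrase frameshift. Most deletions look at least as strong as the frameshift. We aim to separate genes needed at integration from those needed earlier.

The reference will be stable, catalytically dead integrase. The protein promotes recombination without catalysis, so a host blocked only at integration should retain about two-thirds of wild-type recombination. A frameshift removes the protein and leaves just under half. Using it would lower the baseline by about a third and admit earlier defects.

1. We will construct three active-site substitutions and verify that each abolishes integration while preserving protein levels.

2. We will assay these, wild type, the frameshift and all deletions with the same reporter. We will count recombinants per viable cell in replicate liquid cultures, because patches can hide two- to fourfold reductions.

3. Each frequency will be divided by the wild-type frequency to give R. The mean R of the catalytic mutants will be the baseline, B. We will fix a cutoff slightly below B according to allele and replicate variation, for example 0.60 if B is 0.67.

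4. We will report R/B for every deletion. Strains with R below the cutoff, including those matching the frameshift, will be flagged for impaired expression, reverse transcription, nuclear import or recombination. They may also have an integration defect, particularly if transposition falls much further.

5. We will quantify Gag and integrase in all strains and set aside those with either reduced twofold or more, even if they pass the cutoff.

6. Remaining candidates will receive the frameshift element. If integrase protein supplies their extra recombination, the signal should drop to that of the parent carrying the frameshift.

7. We will measure mature cDNA by DNA blot, recognizing that this does not establish nuclear delivery.

The expected baseline rests on few alleles, so our measured B will govern decisions. R/B is only a rough guide because recombination may not be proportional to nuclear cDNA. Strains passing every filter will be described as late-step candidates whose direct role remains unproven.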